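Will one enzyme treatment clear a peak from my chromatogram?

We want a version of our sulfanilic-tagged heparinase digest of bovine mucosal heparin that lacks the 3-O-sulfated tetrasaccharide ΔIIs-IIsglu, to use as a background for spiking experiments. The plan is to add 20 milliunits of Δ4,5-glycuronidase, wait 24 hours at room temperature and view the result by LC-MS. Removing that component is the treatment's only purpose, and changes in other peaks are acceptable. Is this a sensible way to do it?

It is, and your conditions are suitable. Tagged ΔIIs-IIsglu has a free 2-OH on its terminal unsaturated uronic acid, and 20 milliunits of glycuronidase cleaves it completely in 24 hours at room temperature. Neither its tag nor its 3-O-sulfate prevents the reaction. In fact, its disappearance serves as the control for glycuronidase activity in these digests.

Trouble with this enzyme arises when people draw structural conclusions from what is left behind. Many other 3-O-sulfated tetrasaccharides in tagged bovine mucosal digests persist despite having a free 2-OH, so persistence does not demonstrate a 2-O-sulfate. Assigning that group calls for Δ4,5 2-O-sulfatase and an 80 Da loss by LC-MS.

You are only removing one named component, and it is one that the enzyme handles well. You aren't inferring anything about the survivors, so their reasons for surviving don't affect you, and a sulfatase step would add nothing to the job. Your planned LC-MS run will show the removal. Go ahead with the incubation as written, and remove or inactivate the enzyme before you spike.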